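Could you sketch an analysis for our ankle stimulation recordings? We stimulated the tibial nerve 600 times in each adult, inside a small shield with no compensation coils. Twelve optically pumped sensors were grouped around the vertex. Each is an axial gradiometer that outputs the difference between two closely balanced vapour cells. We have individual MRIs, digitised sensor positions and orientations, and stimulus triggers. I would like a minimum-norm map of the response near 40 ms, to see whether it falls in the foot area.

A hasty map would get the source strengths, and possibly the positions, wrong by treating your channels as simple magnetometers. It might also inherit a cleaning step that they do not need.

Clustered single-axis magnetometers in a passive shield often retain large, nearly uniform interference even after reference regression. For them, first-order homogeneous field correction can improve the signal-to-noise ratio (SNR) despite roughly halving the response. Your sensors subtract one balanced cell from another, so a uniform field cancels before it reaches the data. Applying the magnetometer correction would sacrifice brain signal to do a job the hardware has already done. Use the ordinary gradiometer analysis.

1. Notch out the mains frequencies, band-pass at about 3–150 Hz, and discard faulty channels. Check that the stimulus artefact does not ring into the response.
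2. Cut epochs around the triggers, including at least 200 ms before each pulse. Reject trials with movement or muscle artefacts and average the remainder.
3. Register the array to each MRI. Build every channel's lead field as the difference between the predicted fields at its two cells.
4. Estimate the noise covariance from the prestimulus data and whiten. Since nothing has been projected out, the rank equals the number of good channels.
5. Compute the minimum-norm estimate and read it in a narrow window around the early peak.
6. At both sensor and source levels, calculate SNR = |peak mean − baseline mean| / baseline standard deviation. A baseline from −200 to −100 ms will do if the preceding response has ended.
7. Map the lead field norm across the cortex and compare it with your result.

You expect activity near the midline, at the top of the central sulcus. Part of the foot area lies deep on the medial wall, so confirm that the array is sensitive there before interpreting the exact position.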